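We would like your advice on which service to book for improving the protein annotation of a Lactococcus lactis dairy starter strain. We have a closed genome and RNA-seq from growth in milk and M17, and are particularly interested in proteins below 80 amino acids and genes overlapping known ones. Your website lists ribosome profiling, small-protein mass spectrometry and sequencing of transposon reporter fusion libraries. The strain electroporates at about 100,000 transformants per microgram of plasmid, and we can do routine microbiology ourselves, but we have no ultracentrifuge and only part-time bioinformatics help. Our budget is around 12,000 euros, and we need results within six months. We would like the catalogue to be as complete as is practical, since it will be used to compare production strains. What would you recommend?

I recommend ribosome profiling, including start-site mapping. It detects translation regardless of protein size, and mapping starts helps reveal overlapping genes that ordinary profiles cannot separate. Booked as a full service from frozen cells, it requires no ultracentrifuge on your side.

I would organise it as follows:

1. Request a quote for six libraries, comprising duplicate standard profiles from milk and M17, plus duplicate start-site profiles from M17. Include ORF calling, an annotation file and browser tracks, given your limited bioinformatics time. I would aim to keep this within about 9,000 euros, subject to the quote.
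2. Use the first month for a pilot. Test whether retapamulin, which stalls ribosomes at start codons, works in your strain, with Onc112 as a possible alternative. Also test harvesting from milk, since casein clogs filters. Collect before coagulation and freeze rapidly, or use a casein-free milk permeate medium supplemented with peptides if recovery is poor.
3. Allow months two to four for sequencing and analysis, aiming for 10 to 20 million non-rRNA reads per library. Ask for ORFs down to about ten codons, alternative start codons, and confidence grades that draw on your RNA-seq.
4. Spend the remaining time and money on small-protein mass spectrometry, searched against a six-frame translation of your genome. Freeze extra pellets from the same cultures for this. It provides independent confirmation, but misses many short or hydrophobic proteins, so absence should not disqualify a candidate.

If funds are tight, drop mass spectrometry before replicates. If profiling fails in the pilot, it becomes your best fallback.

I would skip the transposon library. Transposition usually yields far fewer colonies than plasmid transformation, and at most one insertion in six is in frame, so covering small genes would take substantial development at your efficiency. Many in-frame fusions can also fail selection, a loss that varies between screens and would need its own pilot in your strain.

When comparing production strains, search the catalogue directly against their genome sequences, since standard annotations often omit small genes and would suggest false differences.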